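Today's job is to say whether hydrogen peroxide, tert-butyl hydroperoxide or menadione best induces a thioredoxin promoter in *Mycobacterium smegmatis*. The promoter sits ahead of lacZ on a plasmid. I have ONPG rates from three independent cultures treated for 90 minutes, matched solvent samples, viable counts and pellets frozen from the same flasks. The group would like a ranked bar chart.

Dividing treated rates by control rates is tempting, but my measuring enzyme sat through the treatment too. If menadione damages more LacZ than the peroxides do, its bar shrinks for reasons unrelated to the promoter. Cells can survive with damaged reporter, and solvent or promoterless controls would look normal.

So the pellets matter most. I will extract RNA and quantify the native transcript and lacZ by RT-qPCR, confirming that 16S rRNA is stable and omitting reverse transcriptase from parallel wells to catch plasmid DNA. ΔCt is target Ct minus 16S Ct. Given efficiencies near 100%, induction is 2^(ΔCt solvent − ΔCt oxidant).

The ONPG rates must pass two checks, since I have little evidence about these doses. First, ready-made enzyme in extract should withstand 90 minutes with each oxidant, judged against solvent and with oxidant-only blanks. Second, a treated unregulated fusion should keep its ratio of activity to lacZ mRNA.

I will chart both readouts, flag failing doses and order the bars by mRNA. I should not blame every gap on damage, because LacZ made before treatment also flattens induction.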